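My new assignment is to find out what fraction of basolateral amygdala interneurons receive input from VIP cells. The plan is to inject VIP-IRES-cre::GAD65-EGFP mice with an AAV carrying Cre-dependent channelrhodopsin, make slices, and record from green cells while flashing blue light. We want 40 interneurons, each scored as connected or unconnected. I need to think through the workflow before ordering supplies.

I should use EGFP to find candidates and let a cell into the interneuron total only after identifying it some other way. In basolateral amygdala slices from these injected mice, about a quarter of patched green cells are principal neurons, and about a third of green cells stain for CaMKII. Dividing responders by all green cells would give me a connection rate for a mixed population.

First I'll check our own animals. I need spare sections from about three mice, co-stained for CaMKII (Abcam ab52476, 1:250) and either GABA or GAD67. Neighboring principal neurons must stain well, or a negative green cell tells me little. I'll score about 100 green cells per mouse and call the fraction with CaMKII but no GABAergic marker p. An interneuron panel alone won't do, since it would leave principal neurons looking like interneurons of some unassigned type.

Next comes the schedule. If p is substantial, the first thing to try is recording at least N/(1 − p) green cells. For 40 interneurons and a p of one third, that makes 60.

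The step that matters most is at the rig. Every cell gets current steps so that I can classify its firing, which means choosing an internal solution that preserves normal spiking. Firing separates principal neurons from CCK basket cells, neurogliaform cells and interneuron-selective interneurons. I'll include 0.2% biocytin and confirm the call from morphology whenever I recover the fill. Because firing and morphology agree, I can keep a clearly classified cell whose fill fails. I won't screen out big somata, as that would also remove CCK basket cells.

Why the principal neurons are green remains unexplained, but I can classify them regardless. I'll report interneurons, principal neurons and unidentified cells in separate rows, and calculate the requested connection rate from the first row alone.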